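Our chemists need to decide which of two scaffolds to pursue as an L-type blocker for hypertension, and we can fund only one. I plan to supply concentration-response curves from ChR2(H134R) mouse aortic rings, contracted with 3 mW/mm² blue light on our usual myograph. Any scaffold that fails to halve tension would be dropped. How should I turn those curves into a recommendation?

Change the stimulus before collecting them, or your rule could discard both scaffolds even if both work. Light of several mW/mm² drives nearly full aortic contraction despite L-type block, so even an excellent inhibitor may never halve tension. Minutes above 0.1 mW/mm² also alkalinize isolated aortic cells.

Generate the curves at 0.05 mW/mm², measured where the ring sits. Force will be around a third of maximum and will hold for roughly 25 minutes, so spread the concentrations across fresh rings to fit that window. Include vehicle and 1 µM nifedipine, which should abolish the response. Calculate inhibition from plateau tensions as 1 − T(compound)/T(vehicle).

Check both series for blue-light stability, since decomposition could distort the ranking. Then record calcium currents with the best members of each, because a scaffold could relax these rings by acting on a different channel.

Base the funding recommendation on dim-light potency backed by those recordings, and drop nothing for failing at 3 mW/mm².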